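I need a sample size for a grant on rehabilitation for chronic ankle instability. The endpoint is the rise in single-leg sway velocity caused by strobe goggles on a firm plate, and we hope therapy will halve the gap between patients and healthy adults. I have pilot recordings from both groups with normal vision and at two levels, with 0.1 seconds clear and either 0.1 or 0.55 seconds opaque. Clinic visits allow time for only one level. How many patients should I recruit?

Most people would choose the darker level, expecting the widest gap, and calculate power from that. You could end up trying to halve a gap that barely exists, because the darker level also flickers more slowly. Settle the endpoint first.

1. Work out opaque / (clear + opaque) and 1 / (clear + opaque). Your levels give 50% occlusion at 5 Hz and 85% at 1.5 Hz. Analyze them as categories.

2. Expect healthy velocity to climb by around half at both. Patients may deteriorate as much or more at the faster level, making it the likelier endpoint. That possibility rests on limited evidence, so check it against your recordings.

3. Commit to total or mediolateral velocity, and compute 100 × (goggles − baseline) / baseline for each person. Test the group-by-setting interaction two-sided, and estimate each level's gap with a confidence interval. A nonsignificant result in a small pilot does not justify pooling.

4. Review raw velocities, order and failed attempts within each group before calling either level harder. Retries add practice and fatigue. If everyone had the same order, collect a counterbalanced pilot.

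5. Include eyes-open, eyes-closed and additional settings in any new pilot. Claims about mechanism would require varying frequency and occlusion independently. If you add foam, cross every surface with every setting.

6. Choose the level with a credible gap, and set the target difference Δ to half that gap. For 80% power at a two-sided 5% threshold, you need about 16 × (SD / Δ)² patients per arm, where SD is the endpoint's standard deviation among patients. Then allow for dropout.

Use a cautious gap, since selecting the better pilot result exaggerates it. The level matters greatly: with the same SD, half the gap requires four times the patients.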